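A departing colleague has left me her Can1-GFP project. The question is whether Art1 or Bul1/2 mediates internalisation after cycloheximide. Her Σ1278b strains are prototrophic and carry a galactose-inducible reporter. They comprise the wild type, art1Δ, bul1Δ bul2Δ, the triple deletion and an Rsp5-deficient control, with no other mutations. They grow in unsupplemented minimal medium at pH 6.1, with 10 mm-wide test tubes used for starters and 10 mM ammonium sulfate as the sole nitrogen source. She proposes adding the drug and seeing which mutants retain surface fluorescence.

My first question is whether a missing adaptor could go unnoticed. That can happen in proline-grown cells, where limited evidence indicates that cycloheximide internalises Can1 without any of these three proteins. It can also happen in ypt6Δ cells. These cultures grow on ammonium and have intact recycling, so neither concern applies. They also receive no arginine, lysine or histidine that might recruit Art1. Her plan is sound, and I will run it as it stands.

1. I will grow all five strains in their present medium and induce the reporter with galactose.
2. I will add 3% glucose an hour before treatment, which shuts off the promoter and lets existing Can1 reach the surface.
3. I will split each culture, leaving half untreated and giving half 50 µg/mL cycloheximide. Extra wild-type and art1Δ samples will get 5 mM arginine as the Art1 control.
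4. At 30 minutes, I will collect extracts and blot for faint, slower-migrating ubiquitin conjugates of Can1. I will also confirm TORC1 stimulation by looking for an Npr1 mobility shift that rapamycin prevents.
5. At three hours, I will image the cells and draw two concentric ellipses on each, one just outside the plasma membrane and one just inside it.
6. I will divide the mean intensity between the ellipses by the mean intensity within the inner one, then compare treated and untreated cells of each strain.

A lower ratio means endocytosis, and a deletion that prevents the drop identifies a required adaptor. I expect that of bul1Δ bul2Δ, along with loss of the conjugates, while art1Δ should resemble the wild type. I can read the comparison at face value for this medium, so I will start the cultures tonight.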